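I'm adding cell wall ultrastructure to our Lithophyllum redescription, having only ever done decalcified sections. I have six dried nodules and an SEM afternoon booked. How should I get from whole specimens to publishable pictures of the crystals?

I'd image fresh, platinum-coated fractures, ideally on a field-emission SEM. Skip fixation and decalcification, and keep the pieces away from acid, which attacks the crystals.

1. Photograph each nodule and set aside material for DNA and the voucher. Practise on the least valuable specimen.
2. A few days ahead, snap off protuberances and split them lengthwise with a blade and a light tap. Break flat crusts perpendicular to the surface. Aim for two or three pieces per nodule, each 3 to 5 mm across.
3. Under a dissecting microscope, choose faces that follow the filaments, lack borings and ideally include the crust base or a buried conceptacle. Blow off dust and dry overnight at 35 to 40 °C.
4. Fix them fracture side up on labelled stubs, running carbon or silver paint up one side to prevent charging. Dry overnight again.
5. Sputter with about 5 nm of platinum, tilting and rotating. Gold's coarser grain can be mistaken for crystal texture. Recoat anything you break again.
6. Start with secondary electrons at 3 to 5 kV, low current and about 5 mm working distance. If you see streaks or drift, drop to 2 kV or improve the paint contact.
7. Allow 30 minutes per nodule. Take nested images at roughly 500x, 5,000x, 20,000x and 40,000x, covering at least five cells. Start in the hypothallus, either the basal layer or prostrate cells overgrowing a conceptacle roof. Primary crystals tend to be regular rhomboidal plates there, but can look misleadingly granular elsewhere. This may not hold in your species, so check the perithallus and the epithallial and meristem side walls too. With no hypothallus and only irregular grains, leave the shape undetermined.
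8. Save original TIFFs with scale bars, noting the tissue. Describe the lumen lining and radial secondary rods separately from the primary crystals between neighbouring filaments. Show plates face-on, since edge-on they resemble rods, and pair each published close-up with its overview.

If fractures are too rough to show the wall layers, or you need wall thicknesses, embed a spare piece in epoxy, polish, etch briefly (try 0.1% acetic acid for 10 to 30 seconds), rinse, dry and coat. Report the etch, because it can change crystal outlines.

Bring your decalcified section photographs along, as they make finding the right tissue much quicker.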